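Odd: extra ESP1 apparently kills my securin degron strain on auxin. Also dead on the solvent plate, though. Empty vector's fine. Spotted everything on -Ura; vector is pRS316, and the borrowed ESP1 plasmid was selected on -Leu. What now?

It looks like the wrong dropout plate. The borrowed plasmid was selected on -Leu, so it presumably carries LEU2, and those cells cannot grow on -Ura with or without auxin. pRS316 carries URA3, which is why your control grew. This says nothing about ESP1 toxicity yet.

Check the map and patch the transformants from the original plate onto -Leu and -Ura. Growth only on -Leu confirms it.

Meanwhile, transform in a matching LEU2 empty vector, pRS315 if the ESP1 plasmid is CEN or pRS425 if it is 2-micron. Respot two or three transformants of each on -Leu with auxin or solvent. Check the promoter too, since GAL-driven ESP1 needs galactose. If extra ESP1 then impairs growth only on auxin, you have evidence of a real interaction with securin depletion. That would make sense, since partial depletion can leave cells sick from excess separase activity, and extra ESP1 adds to it.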